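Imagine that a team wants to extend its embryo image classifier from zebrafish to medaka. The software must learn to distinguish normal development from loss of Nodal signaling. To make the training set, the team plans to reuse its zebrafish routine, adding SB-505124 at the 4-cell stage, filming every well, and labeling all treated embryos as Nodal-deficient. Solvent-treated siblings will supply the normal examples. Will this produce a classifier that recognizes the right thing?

**1. What could spoil the training set?**

Medaka can disintegrate when they receive a Nodal inhibitor ahead of the blastula stage. The team might end up with few usable movies, and labeling by treatment could teach the software that debris means Nodal loss. The breakdown is unexplained and only thinly documented, in one strain, so it cannot serve as a signature of the pathway.

**2. How should the movies be made?**

The team should add 7.5 µM SB-505124 at blastula, stage 11, and film at 28 °C every 5 minutes from 8 to 45 hours after fertilization. Labels should be confirmed at late segmentation from somite loss, severe central nervous system defects and the cyclopia that often accompanies them. These defects are shared with zebrafish, whereas tolerated dosing transfers less readily.

**3. Is earlier treatment worth pursuing?**

It is only if the classifier must recognize the effects of pre-blastula inhibition. In that case, a small sibling pilot of both timings with solvent controls should come first. To recognize the ordinary phenotype, the team should train on intact embryos dosed at stage 11.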